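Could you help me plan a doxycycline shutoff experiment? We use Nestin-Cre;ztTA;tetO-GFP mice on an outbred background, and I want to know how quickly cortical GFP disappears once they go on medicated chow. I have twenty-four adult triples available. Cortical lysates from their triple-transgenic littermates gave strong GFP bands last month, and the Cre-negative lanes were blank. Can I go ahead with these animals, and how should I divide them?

Yes, use these animals. A Cre-to-tTA line becomes a worry when its output in an untested cross is inferred from its promoter or from another responder. For example, ztTA can yield nothing detectable with neuronal CreER and tetO-APP. Your littermate blots already show the intended protein in the intended tissue, from the same three alleles in your own colony, so there is no reason to change lines.

Randomly assign four mice to each of six harvests, balancing sex and litter. Days 0, 3, 7, 14, 21 and 28 are a reasonable spread, with the first group receiving no doxycycline. Keep the chow fresh and check that the mice eat it.

Dissect the same cortical region each time. Run equal protein loads with a Cre-negative sample and a dilution series of baseline lysate to confirm linearity. Divide each background-corrected GFP/GAPDH ratio by the day 0 mean, plot the fraction remaining, and estimate when it reaches one half. That time reflects drug uptake and transcript decay as well as protein turnover.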